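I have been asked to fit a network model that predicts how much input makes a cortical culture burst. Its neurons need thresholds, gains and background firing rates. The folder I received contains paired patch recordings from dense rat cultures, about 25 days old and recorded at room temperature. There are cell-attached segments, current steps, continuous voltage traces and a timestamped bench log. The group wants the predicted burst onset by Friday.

Before fitting anything, I need each segment's start time minus the time of the latest nearby seal or approach, failures included. I will fit data taken at 10 minutes or later, reserve 5 to 10 minutes for a sensitivity check, and drop anything earlier. Cell-attached segments get the same cut, although that is precautionary for the sealed cell itself.

My concern is that landing a pipette mechanically drives a calcium wave into surrounding neurons. Those it recruits spend minutes with thresholds a couple of millivolts lower and evoked firing up by around a quarter. If I fit every sweep, I make that passing state permanent, and my network may burst with too little input. Selecting stable input resistances or bath-filled pipettes would not remove the bias.

Recovery is not precisely mapped, so I will compare early and late sweeps within cells where possible, looking separately at those that slowly depolarized as the other pipette arrived. If there are no late sweeps, I will request new recordings. A blanket correction would fail because only some cells respond.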